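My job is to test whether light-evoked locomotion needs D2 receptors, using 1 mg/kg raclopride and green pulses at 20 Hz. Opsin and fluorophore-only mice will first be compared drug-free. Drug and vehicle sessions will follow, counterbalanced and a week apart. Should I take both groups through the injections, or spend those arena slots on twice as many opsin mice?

Carryover is the obvious worry, but a week's washout with counterbalancing covers it.

I'm more bothered that the second option assumes a null result will hold after the animal's state changes. Some effects only appear in a perturbed system. A peptide that loosens sodium channels from their anchors does nothing detectable in resting neurons, yet lowers conductance once they're sensitized.

Light could be my peptide, and raclopride my sensitizer. Indeed, opsin-free mice on this drug can move more during laser delivery, perhaps because flashes stir them. That's known from just one setup, so I can't guess its size in ours. With opsin mice alone, however many, I could mistake it for D2 independence.

I'll inject both groups and match their off, on, off sessions. I'll score the absolute change in distance per minute, since low baselines inflate percentages. The response survives only if opsin mice reliably outgain controls under the same drug and light. If both rise and the interval on their difference is wide, I'll report dependence as unresolved.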